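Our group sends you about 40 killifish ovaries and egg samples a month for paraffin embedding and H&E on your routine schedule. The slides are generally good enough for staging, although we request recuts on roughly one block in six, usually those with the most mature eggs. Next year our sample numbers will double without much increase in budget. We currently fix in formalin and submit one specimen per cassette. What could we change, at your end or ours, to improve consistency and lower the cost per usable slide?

The biggest saving is likely to come from putting several specimens in each block, once we have reduced the recuts. Those probably arise because mature yolk hardens on our routine schedule and the tough chorion slows infiltration.

At your end, fix for 24 to 48 hours in at least ten volumes of buffered formalin, slit large ovaries or slice them to 3 mm, and flag samples with mature eggs. Pricking loose eggs after initial fixation helps reagents enter. Davidson's fixative for 24 hours, followed by 70% ethanol, is worth comparing, although a change can affect oocyte measurements.

At ours, we would batch the flagged samples on a gentler schedule with less absolute alcohol and xylene, soak the faced blocks before cutting, and use charged slides. Cutting two spare sections at the first sitting is much cheaper than a recut.

Three or four small ovaries of similar maturity can share a block, provided they are inked or mapped to preserve identity, and loose eggs can be grouped in agarose. At three per block, 80 specimens need only about 27 blocks. Keep large, ripe ovaries separate so that one difficult specimen doesn't spoil the others.

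I suggest piloting this on a dozen mature samples, split between the current and revised methods, and comparing recut rates. Resin embedding is the fallback for stubborn eggs, but costs too much for routine staging.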